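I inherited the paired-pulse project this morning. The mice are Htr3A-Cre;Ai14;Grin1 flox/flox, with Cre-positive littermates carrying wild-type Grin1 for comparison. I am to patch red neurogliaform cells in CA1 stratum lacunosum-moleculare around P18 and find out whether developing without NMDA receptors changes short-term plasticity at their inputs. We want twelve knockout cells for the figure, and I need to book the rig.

Will twelve red cells give me twelve knockouts? With this driver, I should expect only about three to lack synaptic NMDA current, and about six to keep NMDA/AMPA ratios above 1. Averaging them could halve my effect. Older pups are no remedy, since escape looks much the same in the first and third weeks. Nkx2.1-Cre gives almost complete loss with this allele, but I cannot borrow its reputation.

So each recording needs its own ratio. With GABA receptors blocked, I'll collect paired pulses and the AMPA peak at −70 mV, add NBQX, and measure the NMDA peak at +50 mV without touching the stimulator. Some cells will get AP5 as confirmation. I'll inspect raw amplitudes too, since larger AMPA currents also lower the ratio.

The lowest littermate ratio becomes my cutoff. I'll plot facilitation against NMDA/AMPA and compare low-ratio cells with escapers and unlabeled neurogliaform neighbors.

Twelve nulls divided by 0.25 means booking for 48 recordings. That fraction rests on limited evidence, so I'll revise it after my first litters.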